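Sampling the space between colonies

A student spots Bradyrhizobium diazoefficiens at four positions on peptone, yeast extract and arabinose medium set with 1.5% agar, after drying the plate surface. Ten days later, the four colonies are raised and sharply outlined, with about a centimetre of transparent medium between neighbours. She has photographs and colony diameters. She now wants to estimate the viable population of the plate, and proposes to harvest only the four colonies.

Colonies like these form as cells divide on the surface and push their neighbours outward. The pores of 1.5% agar are too small for swimming, so the visible outline closely follows the boundary of the population.

Harvesting only visible growth becomes risky when a motile strain is grown in soft agar. At 0.35%, Bradyrhizobium can swim ahead of the visible front, and apparently empty medium can hold about 10⁷ CFU/ml a few millimetres out and 10⁸ between colonies. The student's firm, dry plate offers no such route, so her proposal is correct.

She should cut out each colony with a narrow margin, disperse it thoroughly in a known volume of sterile diluent, and prepare tenfold dilutions. She then plates triplicate 20 µl drops and counts them after about five days. The CFU in each harvested colony equal the mean drop count multiplied by the suspension volume in millilitres, divided by the product of 0.02 ml and the dilution. Adding the four results gives the plate total, with no allowance needed for the intervening agar.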